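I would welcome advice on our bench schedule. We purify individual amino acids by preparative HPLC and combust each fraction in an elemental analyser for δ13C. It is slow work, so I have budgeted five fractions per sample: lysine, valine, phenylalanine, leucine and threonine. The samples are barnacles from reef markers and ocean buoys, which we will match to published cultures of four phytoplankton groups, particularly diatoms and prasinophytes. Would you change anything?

Collect isoleucine, cleanly resolved from leucine, even if lysine has to go. The four groups can be told apart without lysine, but your proposed fractions are likely to leave diatoms and prasinophytes indistinguishable. That limitation lies in the algae's isotope patterns, so it applies whatever instrument you use.

Support comes from one reference collection, so rehearse the swap on your culture data first. For all six acids, and then each candidate five, subtract each sample's panel average and cross-validate a discriminant classifier. Commit bench time only to a panel that rarely confuses your two target groups.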